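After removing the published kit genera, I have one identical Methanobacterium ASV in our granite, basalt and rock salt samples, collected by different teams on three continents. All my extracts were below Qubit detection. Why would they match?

They most likely match because the sequence entered during your processing. Those rocks share little except your workflow, and with so little DNA, trace contamination can dominate. Methanogens can turn up in extraction blanks, but published kit lists are overwhelmingly bacterial, so surviving that filter doesn't make one indigenous.

I'd suspect a shared reagent or extraction kit first, followed by carryover from cultures, digester samples or old amplicons in your lab. Next comes leakage between wells or indexes, if methanogen-rich samples shared the plate or run. A real match is possible, since Methanobacterium does inhabit the subsurface and a short 16S fragment can be identical across species, but rock salt is an unlikely home for it.

Start with the unfiltered data. Look for the ASV in any blanks amplified with the primers that detected it, since bacteria-specific primers can't clear an archaeon. Group its abundance by kit lot, extraction date and plate position, and ask the facility what else was on the run. A contaminant's share usually rises as total 16S copies fall, which you can measure by qPCR even below Qubit detection.

Then run Methanobacterium 16S or mcrA qPCR on your extracts, several no-template controls and at least six extraction blanks from the original lot, since trace contamination is patchy. Include baked sand processed like a sample, especially if all the rocks shared a crusher. Positive no-template controls call for fresh PCR reagents and a clean setup area. If the signal first appears in extraction blanks, change kits, and if only in the sand, clean the crusher. If even the extracts are repeatedly negative, remake the libraries with unique dual indexes.

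The strongest test is to have another lab extract untouched interior rock using different chemistry. If it recovers the organism well above blanks, compare longer sequences or mcrA, where real populations should differ between continents. Until then, report it as a suspected contaminant.

I'd also replace the genus blacklist with decontam's prevalence method once you have sequenced blanks with the same primers as your samples, because those lists include real rock inhabitants such as Pseudomonas.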